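**Handout: expression and timing**

Someone using a self-destructing fluorescent reporter would expect it to stay dark until its protective RNA is present. In human cells, however, even a supposedly moderate promoter makes it glow without the RNA, probably because production exceeds the capacity for disposal.

Bacterial sensor builders meet something comparable. Their activator, BjaR, is meant to await a chemical signal, but at high levels it switches on its target gene regardless. In each case, too much protein fills in a period or condition that ought to be blank.

**Exercise**

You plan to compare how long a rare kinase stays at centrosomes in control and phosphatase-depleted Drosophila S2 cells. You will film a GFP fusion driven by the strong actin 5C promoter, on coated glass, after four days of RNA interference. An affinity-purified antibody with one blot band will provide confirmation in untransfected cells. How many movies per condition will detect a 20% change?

**Solution**

No number can be justified yet. The measurement depends on a signal going away, and an oversupplied protein may fail to go away. The actin promoter stands where the reporter's promoter stood, and the vacant centrosome is the dark control. Residence could read long in both groups, shrinking their difference and wrongly suggesting that the phosphatase is irrelevant. This is a suspicion for fly cells, based on what overexpression does in Dictyostelium.

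Constant antibody staining would not dispel it. Binding to a permanent component of similar size could mimic constant residence too, so matching results would vouch for neither method.

Unlike the engineers, you cannot simply select the promoter with the best contrast, because you want native timing. Knock mNeonGreen into the endogenous gene, confirm normal division, and record pilot movies with red tubulin. Use two copies of the tag if one is too faint. Compare residence with that of the actin-driven fusion to test the suspicion, then calculate the number of movies from the knock-in's mean duration and cell-to-cell variation.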